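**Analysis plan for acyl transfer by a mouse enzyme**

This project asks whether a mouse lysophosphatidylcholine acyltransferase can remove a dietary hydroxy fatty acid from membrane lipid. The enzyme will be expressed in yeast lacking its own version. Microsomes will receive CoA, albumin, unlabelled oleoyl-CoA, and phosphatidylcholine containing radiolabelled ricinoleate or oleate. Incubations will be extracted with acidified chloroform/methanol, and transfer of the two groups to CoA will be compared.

We will sum chloroform-phase free acid, isolated by thin-layer chromatography, and acyl-CoA from the aqueous phase and protein. Each group's summed dpm, less empty-vector background, will be divided by specific radioactivity. Acyl-CoA alone would understate ricinoleate transfer, because host thioesterases hydrolyse its ester rapidly and albumin effectively protects only oleoyl-CoA. Since this expectation rests on plant enzymes in yeast, we will verify each ester's stability with control microsomes. Free acid will count as transfer only if scavenging CoA with dithionitrobenzoic acid, exceeding free thiols, nearly abolishes release, which argues against phospholipases.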